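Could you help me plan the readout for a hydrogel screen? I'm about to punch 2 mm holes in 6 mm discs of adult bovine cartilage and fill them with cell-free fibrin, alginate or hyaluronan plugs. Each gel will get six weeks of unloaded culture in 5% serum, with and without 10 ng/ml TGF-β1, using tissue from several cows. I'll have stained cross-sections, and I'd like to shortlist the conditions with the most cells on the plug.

Implant cell counts can climb alongside erosion of the articular surface in long bovine cultures, with both higher in untreated discs than under TGF-β1. Your shortlist could therefore favor wells where the cartilage is breaking down. Reports from different labs disagree, so find out whether it happens with your gels.

1. Fix a few discs from each cow on the day you punch them, as your baseline.
2. Make sure every central section includes the articular surface, and code the slides.
3. Beside each plug count, record a surface grade: smooth (0), outer layer lost (1), moderate superficial erosion (2) or surface completely gone (3). This is the addition that matters most.
4. Within each gel and medium, compare grades and counts across cows. If they move together and cells trail from the surface, regard erosion as a likely confound. If they don't move together, or plugs are populated beside intact surfaces, look into the cut edge and direct treatment effects.

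Leave the counts unadjusted, and where conditions differ in erosion, draw up your shortlist from both columns.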